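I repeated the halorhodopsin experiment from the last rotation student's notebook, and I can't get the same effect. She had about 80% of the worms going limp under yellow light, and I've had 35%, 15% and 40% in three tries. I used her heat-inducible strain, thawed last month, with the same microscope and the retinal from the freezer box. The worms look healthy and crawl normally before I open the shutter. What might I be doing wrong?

My best bet is the retinal, which degrades with light, air and repeated opening. The worms would look normal but have little working halorhodopsin. In order, I'd check:

1. Retinal. Make a 100 mM ethanol stock from new powder and add it to OP50 at her concentration, or 100 to 500 µM if unrecorded. Feed overnight or longer on fresh, foil-wrapped plates. Keep the worms on it from heat shock until testing, since retinal eaten beforehand may run out before the opsin is made.
2. Heat shock. Air incubators warm plates much more slowly than water baths, so ask which she used. Match her worm age and recovery time, or start with sealed plates submerged at 33°C for an hour and test 6, 12 and 24 hours later. The related silencer Arch needs about 12 hours, though halorhodopsin may differ.
3. The transgene. If it's an extrachromosomal array, many worms may have lost it since thawing. Pick marker-positive animals.
4. Light. Lamps age, and lower magnification reduces intensity. Match her filter and objective, and measure power at the plate.

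The quickest clue is the opsin's fluorescent tag, if it has one. Bright worms that don't respond point to retinal or light, uniformly dim ones to induction, and a mix of bright and dark to array loss. Retest bright nonresponders after three hours or more on fresh retinal.

Next time, split one batch between old and new retinal, plus a no-retinal control, and score about 30 each, blind. If new retinal and good induction don't restore the effect, thaw another vial and ask her for a video, since her definition of limp may be looser than yours.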